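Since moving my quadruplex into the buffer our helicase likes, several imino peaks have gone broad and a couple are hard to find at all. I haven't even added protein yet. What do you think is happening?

My best bet is faster imino exchange with water. Helicase buffers are often Tris or HEPES at pH 7.5 to 8, and both the higher pH and the buffer base catalyse exchange. Exposed outer tetrad and loop iminos fade first, even when the fold is intact.

The quickest test is to compare the aromatic and methyl regions with your old spectrum at the same temperature. If they are unchanged, the first cause below is very likely.

1. Solvent exchange affects only the exchangeable protons. Cooling to 5 to 10 °C or lowering the pH to about 6.8 should bring them back. Use jump-and-return or flip-back water suppression, and avoid presaturation. Tris becomes more alkaline on cooling, by about 0.03 units per degree, so set its pH at the measurement temperature.
2. Too little potassium, or a switch to sodium, can loosen the fold or populate a second one. Expect shifted or extra aromatic peaks and a lower melting temperature. Add 10 to 20 mM KCl, going towards 100 mM if the enzyme allows, and reanneal.
3. Magnesium can promote stacking and aggregation, which broadens the aromatics too. Add EDTA in slight excess over the magnesium to an aliquot and see whether the lines sharpen. This also removes broadening from paramagnetic metal contaminants. If it works, use more dilute DNA, anneal without magnesium, and add 1 to 2 mM from a clean stock last.
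4. Less commonly, if loop cytosines pair on an outer tetrad, their protonation exchange may broaden that tetrad's iminos and nearby H8 peaks around neutral pH. Cooling or pH 6.8 may not help, so step an aliquot down to pH 4.5 without reannealing. If both sharpen with no new set of peaks, that suggests local exchange in an intact fold.

If the result is unclear, start from the old buffer and change one component at a time, beginning with pH. Measure the pH of the sample itself, particularly after adding ATP.

If the aromatics and CD match the original, carry on with the helicase. Record a fresh DNA-only reference in the final buffer, and follow the surviving iminos alongside a few aromatic peaks, so that you don't mistake exchange losses for unwinding.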